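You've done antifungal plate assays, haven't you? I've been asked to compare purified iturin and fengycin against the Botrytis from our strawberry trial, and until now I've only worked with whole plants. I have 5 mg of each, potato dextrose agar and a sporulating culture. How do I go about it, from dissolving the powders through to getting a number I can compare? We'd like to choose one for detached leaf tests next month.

I haven't done bench work myself, but I'd compare EC50 values, the concentrations that halve growth.

1. Dissolve each at 5 mg/mL in DMSO and freeze aliquots.
2. Mix into agar at 50 °C to give 0, 0.5, 1.5, 5, 15 and 50 µg/mL, all with 1% DMSO.
3. Pour three 5 mL plates (55 mm) per dose, using about 1.1 mg of each compound.
4. Centre a 5 mm plug from the edge of a fresh, three-day subculture on each.
5. Incubate at 20 to 22 °C, measuring two perpendicular diameters before the controls reach the rim, usually within two or three days.
6. Subtract the plug, fit percentage inhibition against log concentration, and repeat once.

Choose the lower EC50. If they're within twofold, let spore germination decide, since spores start most infections.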